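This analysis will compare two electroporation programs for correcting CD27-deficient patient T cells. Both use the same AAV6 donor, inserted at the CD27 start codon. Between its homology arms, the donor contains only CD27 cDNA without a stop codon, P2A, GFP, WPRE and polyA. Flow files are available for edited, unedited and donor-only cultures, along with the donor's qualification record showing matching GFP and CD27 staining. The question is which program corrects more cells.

The endpoint will be the GFP-positive percentage of live single cells, minus donor-only background, compared between programs within each patient. Reporter counts can mislead when the reporter has its own downstream promoter, which keeps cells fluorescent and may suppress the promoter driving the cDNA. This donor contains no such promoter. GFP is translated from the same transcript as CD27, and staining already supports their agreement. GFP will therefore be read as correction in the usual way, with no redesign or further adjustment.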